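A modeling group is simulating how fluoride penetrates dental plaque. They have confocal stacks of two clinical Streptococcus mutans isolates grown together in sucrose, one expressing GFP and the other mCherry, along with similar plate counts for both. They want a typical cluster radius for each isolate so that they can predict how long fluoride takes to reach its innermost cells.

Diffusion time scales with radius squared, so doubling the radius quadruples the prediction. Now write:

observed radius = parental radius + construct effect in that isolate.

One color per isolate leaves two unknowns in each equation. The last term cannot be borrowed between isolates, because limited evidence suggests an mCherry construct can aggregate one and spare another. Counts and biomass cannot supply it, because neither measures shape.

Therefore, build both isolates with both reporters and image each alone beside its unlabeled parent, using one counterstain. Subtract to find each effect, and mix only strains whose effects fall within replicate variation.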